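Plasma lipids blunt fosmidomycin in malaria cultures

Even 10% human plasma partly protects cultured blood-stage Plasmodium falciparum from fosmidomycin, and removing its lipids lowers the half-maximal inhibitory concentration (IC50) roughly threefold. The parasite uses its prenol kinase to salvage plasma lipid, which partly offsets the drug's block on isoprenoid synthesis. Salvage is dispensable without the drug, so media that support equally good growth can still give different IC50s.

The protective lipid is probably geranylgeraniol, a prenol that occurs in plasma and protects when added, although another kinase substrate remains possible.

To measure how much removable plasma lipids affect potency, run 72-hour assays in 10% whole and 10% delipidated plasma from the same donor, side by side. Delipidate 20 mL of plasma by solvent extraction, then dialyze it overnight against 5 L of 0.9% saline to remove the solvent. Supplement the delipidated medium with 30 µM palmitate, 30 µM oleate and 6 µM cholesterol.

If you need to know whether a particular lot is affected, run that pair three times with the same red cells and readout, including drug-free controls for each medium. If delipidation consistently lowers the IC50 and drug-free growth is similar, report both values separately. This shows that the medium matters, but cannot identify the lipid or exclude an effect of processing. If the IC50s agree within assay error, keep your usual medium for that lot, remembering that salvage could persist in both arms.

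Do not treat delipidated plasma or lipid-rich albumin, such as AlbuMAX I, as a salvage-free baseline. Losing the kinase makes parasites more sensitive to fosmidomycin in both. The source of this remaining protection is unknown, and could be the medium, the red cells or recycling of the parasite's own prenols. When you need a baseline without kinase-dependent salvage, use a prenol kinase knockout if one is available, since it removes that protection whatever the source.

The plasma effect is established for cultured NF54 parasites in 10% plasma. Its size may differ with other donors, strains or plasma concentrations, and it does not establish an effect in patients.

Standard medium remains fine for routine drug-free culture, or for comparing fosmidomycin batches in one line with the same medium lot and red cells. Whenever you compare fosmidomycin potency across experiments, keep the lipid source, lot and concentration fixed, report them, and do not pool IC50s from different media.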